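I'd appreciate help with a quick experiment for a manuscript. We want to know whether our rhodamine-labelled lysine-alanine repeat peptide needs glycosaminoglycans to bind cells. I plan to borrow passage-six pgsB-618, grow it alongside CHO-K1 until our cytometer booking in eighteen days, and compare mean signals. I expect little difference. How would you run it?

Simply comparing means assumes that the mutant flask is still deficient. Yet even a young stock can contain heparan sulfate producers that predominate within weeks, giving your expected result for a peptide that really does bind glycosaminoglycans.

During that same booking, run both lines with an anti-heparan sulfate antibody. Rest them an hour after trypsin, and include a live/dead dye and a secondary-only sample. Proceed if the parent stains and the mutant is uniformly negative. If the mutant is mixed, subclone it or obtain verified cells, and repeat the binding before writing it up.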